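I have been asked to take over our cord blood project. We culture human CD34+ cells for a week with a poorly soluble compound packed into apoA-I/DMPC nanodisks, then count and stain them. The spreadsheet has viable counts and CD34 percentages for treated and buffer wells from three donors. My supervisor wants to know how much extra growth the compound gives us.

The treated wells received two things, compound and particles, so this spreadsheet cannot separate them. Could I call the estimate conservative, since HDL restrains progenitors? No. That idea comes mostly from mutant or fat-fed mice and LDL-stimulated cultures, where HDL may be undoing cholesterol-driven growth. On normal sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells, empty disks can raise both total and LSK numbers without detectable β-catenin stabilization. The evidence is narrow, and human cells could respond in either direction, so I need to measure it.

I will split each donor's cells among buffer, empty disks and loaded disks, matching the disks for lipid composition, lipid dose and apoA-I dose. Feeding and residual detergent will be the same throughout. I will also titrate empty disks for the whole week.

For each well, I will record viable cells and multiply by the CD34+ fraction to get CD34+ number. For both counts, empty divided by buffer gives the carrier effect, and loaded divided by empty gives the compound's added effect. That second ratio, paired by donor, answers my supervisor.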